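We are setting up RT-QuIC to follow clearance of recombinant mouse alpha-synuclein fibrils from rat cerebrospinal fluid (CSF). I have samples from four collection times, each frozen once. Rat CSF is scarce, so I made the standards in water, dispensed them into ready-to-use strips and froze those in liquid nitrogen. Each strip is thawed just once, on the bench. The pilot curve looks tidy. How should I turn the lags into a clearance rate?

Test those strips before calculating a rate. Even a single freeze and thaw can make fibrils in water seed markedly earlier, particularly at the dilute end, whereas fibrils in CSF appear unaffected. Accelerated standards would understate your concentrations, most severely in the weakest samples, and exaggerate clearance. This behaviour rests on limited evidence and may not carry over to mouse fibrils or rat CSF.

First, give complete dilution series in each fluid zero, one or five cycles, since repetition can enlarge the effect. Assay them side by side in replicate, including unseeded wells, on three independent occasions. Look for both earlier lags and altered slopes.

Next, put one seed dose into negative CSF from several individual rats, with water for comparison. CSF can either help or hinder seeding, and laboratories differ, so you need your own estimate of direction and spread.

Finally, freeze only concentrated single-use stock and make standards freshly in negative rat CSF. Fit lag = a − b × log10(C) where linear, then calculate C = 10^((a − lag)/b) for each sample. Plot these against collection time, treating any rate derived across animals as approximate.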